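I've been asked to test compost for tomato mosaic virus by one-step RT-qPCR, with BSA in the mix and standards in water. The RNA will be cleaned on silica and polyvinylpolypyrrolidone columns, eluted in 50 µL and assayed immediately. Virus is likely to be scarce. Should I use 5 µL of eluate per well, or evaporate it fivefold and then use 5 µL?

Freeze-thaw damage would be the usual concern, but these extracts will never be frozen. What bothers me is enriching a target without separating it from its surroundings. Any inhibitor rises in step, so more sample can yield less signal. Rapid Nanopore libraries can likewise worsen with extra extract, reportedly because its elution buffer inhibits the reaction.

Compost is rich in humic substances, and I suspect that some will survive the columns. Evaporation would multiply them fivefold, and contaminated batches might pass as clean. I'll use the eluate as it comes.

Even then, I won't rely on BSA, which can do very little for similarly cleaned water concentrates. In those, T4 gene 32 protein can win back several cycles, though findings vary between labs and may not extend to compost. I'll try it at 25 ng/µL with 400 ng/µL non-acetylated BSA, beside BSA alone, on extracts and water spiked with viral RNA. I'll keep whichever mix lags less, and trust a negative only when its spiked partner comes within two cycles of water.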